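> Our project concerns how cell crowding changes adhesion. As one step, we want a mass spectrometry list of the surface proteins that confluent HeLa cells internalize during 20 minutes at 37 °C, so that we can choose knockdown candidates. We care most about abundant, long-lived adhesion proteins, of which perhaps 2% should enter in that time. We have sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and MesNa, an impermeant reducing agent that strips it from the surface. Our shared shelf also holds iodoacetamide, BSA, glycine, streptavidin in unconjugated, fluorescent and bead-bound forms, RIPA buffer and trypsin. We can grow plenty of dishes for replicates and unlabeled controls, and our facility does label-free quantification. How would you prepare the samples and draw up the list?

Let's follow a million copies of one adhesion protein through the usual cold labeling, warming and stripping. About 20,000 go inside and 980,000 stay out. If MesNa removes 95 to 98% of the outside label, which would be respectable, 20,000 to 50,000 surface copies still bind the beads. Your favorite proteins would be at least half background, and since one surviving biotin is enough for capture, multiply labeled proteins could fare worse. Labs get mixed results here, though, and some see far less label survive stripping.

Unlabeled dishes can't reveal that, because they only report sticky proteins and endogenous biotin. A labeled dish stripped without warming does reveal it, but leaves you chasing ratios of 1.4 to 2 by label-free quantification. Replicates would help, yet the list would still favor fast-cycling receptors. Could recycling be the larger problem? It trims the signal, but shortening the incubation would leave even less inside, so I'd keep 20 minutes.

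We need to lower the background physically, then. Trypsin could shave the surface, but folded adhesion proteins can resist it in the cold, and it disrupts the monolayer. Unconjugated streptavidin looks better, since on intact cells it should occupy leftover outside biotin and keep it off the beads. Masking 90% of the remainder would lift those ratios to roughly 5 to 11. Carryover could mask internal biotin after lysis, but free streptavidin washes away, and little should be bound after stripping. It may also reach poorly beneath confluent cells, a risk the unwarmed sample will measure protein by protein.

So I'd label on ice, quench with glycine, warm for 20 minutes, chill, strip with MesNa and quench with iodoacetamide. Then I'd cap the cold, intact cells with unconjugated streptavidin in BSA, wash thoroughly, lyse in RIPA, capture on beads and digest. Run about four replicates, each paired with a labeled dish kept cold and identically stripped and capped.

List the proteins reproducibly enriched over those cold partners, and rank the adhesion candidates by background-subtracted intensity. I'm fairly confident that stripping alone would obscure your targets, though less sure how much capping will gain at junctions.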